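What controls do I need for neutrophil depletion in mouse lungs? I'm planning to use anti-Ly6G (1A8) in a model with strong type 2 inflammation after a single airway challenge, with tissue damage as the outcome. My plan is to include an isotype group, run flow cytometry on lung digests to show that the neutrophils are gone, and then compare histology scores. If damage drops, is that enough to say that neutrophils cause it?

Showing that neutrophils have disappeared is the customary control, but it tells you nothing about what else has disappeared. In some eosinophil-rich lungs, 1A8 lowers eosinophils too, and their contribution can then be assigned to neutrophils. Whether your model behaves this way is something you need to measure.

Most importantly, keep Ly6G out of the gates for both populations. A Ly6G-negative gate throws away any eosinophils that carry the marker, and injected antibody can mask the epitope. Define eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Find neutrophils using CD11b, intermediate Ly6C and scatter, and confirm both identities on cytospins. To see whether your eosinophils stain for Ly6G, examine isotype-treated mice with a fluorescence-minus-one control.

Then compare absolute eosinophil counts in inflamed lungs after 1A8 and after its rat IgG2a isotype. If they hold steady, your planned interpretation is reasonable. If you can't obtain counts, describe any effect only as an effect of anti-Ly6G treatment.

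If they drop, add anti-CCR3 (clone 6S2-19-4), giving 100 µg intraperitoneally in 200 µL PBS one day before challenge and two days after. It needs its own rat IgG2b isotype group. For each antibody, calculate:

Percent loss = 100 × (1 − treated count / isotype count)

Verify that anti-CCR3 leaves neutrophils intact and removes eosinophils at least as thoroughly as 1A8 does.

When 1A8 reduces damage and adequate eosinophil depletion doesn't, you have support for a neutrophil contribution. When both reduce it, eosinophil loss could account for both results, and the first thing to try is 1A8 against isotype in mice that already lack eosinophils. An effect that persists there supports a separate neutrophil role. Otherwise, write that anti-Ly6G reduced damage while lowering both populations.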